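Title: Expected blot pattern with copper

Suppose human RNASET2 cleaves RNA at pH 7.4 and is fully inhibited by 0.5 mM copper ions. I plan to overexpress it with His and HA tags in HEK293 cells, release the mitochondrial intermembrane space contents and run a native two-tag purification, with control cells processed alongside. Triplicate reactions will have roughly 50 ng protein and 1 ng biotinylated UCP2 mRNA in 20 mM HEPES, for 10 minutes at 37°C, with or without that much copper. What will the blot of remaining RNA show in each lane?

The RNASET2 lanes without copper should show little or no full-length UCP2 RNA, perhaps with a faint smear of shorter fragments. With 0.5 mM copper, the band should remain about as strong as the input. The control-cell lanes should show intact RNA both with and without copper, and the triplicates should agree.

Roughly 50 ng of RNASET2 is 1 to 2 pmol, against a few femtomoles of mRNA. The enzyme is therefore in several-hundred-fold excess, and one cut is enough to remove a molecule from the full-length band, so ten minutes should be ample. HEPES binds copper only weakly, leaving it available to inhibit.

A native purification could bring along a binding partner, but to alter this pattern it would have to be a ribonuclease itself, survive both affinity steps and remain active in copper. Nothing here points to one, and RNASET2's stated properties already account for both the cleavage and its inhibition. Untagged ribonucleases, including endogenous RNASET2, should wash away, which is why the control preparation leaves the RNA intact.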